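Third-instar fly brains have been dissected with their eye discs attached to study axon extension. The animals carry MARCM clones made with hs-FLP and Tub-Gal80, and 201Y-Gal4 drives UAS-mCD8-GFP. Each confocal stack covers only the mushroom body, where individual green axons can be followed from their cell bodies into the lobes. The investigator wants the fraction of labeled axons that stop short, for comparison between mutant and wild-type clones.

Observed projections comprise clonal axons, C, plus structures labeled without recombination, B, giving N = C + B.

In larval GMR-Gal4 images of the optic stalk and lobe, expect B = 1 per hemisphere, because Bolwig's nerve can express GFP despite Tub-Gal80. There it must be identified and excluded.

These stacks use a mushroom body driver and contain only that structure, which the nerve never enters. Its contribution is zero, so the usual reading, N = C, applies. Divide the short axons by N and compare genotypes, subtracting nothing.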